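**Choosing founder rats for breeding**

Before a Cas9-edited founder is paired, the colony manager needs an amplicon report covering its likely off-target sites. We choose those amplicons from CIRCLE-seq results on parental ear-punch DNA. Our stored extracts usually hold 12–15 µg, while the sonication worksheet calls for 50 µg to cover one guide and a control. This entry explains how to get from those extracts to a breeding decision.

Circle yield can depend strongly on how DNA is broken, so the worksheet may reject usable extracts.

1. Fragment 3.5–4 µg enzymatically to 300 bp, because this can recover several times more circles than sonication. Exclude EDTA, which inhibits digestion.
2. Make circles and divide their mass by the input, because the benefit is sparsely documented and needs checking here.
3. Divide 500 ng by that fraction to budget both reactions. Take more tissue only if short, which spares needless biopsies.
4. Complete the screen and compare founder amplicons with wild type before pairing, because candidates are not confirmed edits.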